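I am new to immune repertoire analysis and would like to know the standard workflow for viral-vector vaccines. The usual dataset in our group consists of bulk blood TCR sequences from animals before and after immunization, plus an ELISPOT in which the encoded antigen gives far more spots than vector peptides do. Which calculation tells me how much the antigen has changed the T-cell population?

No calculation on those samples alone can tell you. The delivery particles, and possibly residues from their manufacture, also stimulate T cells. They can shrink diversity to around a tenth of baseline without any encoded antigen. A lopsided ELISPOT does not exclude this, because it samples one cytokine and a few chosen targets.

The workflow starts with animals given empty vector, matched for production, dose, route and timing, and sequenced alongside the vaccinees. Subsample to a common depth, convert counts to frequencies p, and take D = exp(−Σ p ln p). Test whether the per-animal log10(D_after/D_before) differs between arms, crediting the antigen only with the extra change.

Also compare V/J usage and the share of the repertoire held by clonotypes exceeding 1%. These can differ even when diversity does not. The supporting evidence is narrow, so check how they behave across your own animals.

Restimulating cells with the whole vector preparation can expose responses that peptides miss, but it cannot replace the sequenced arm. Lacking that arm, report a change following immunization and state that its source is unresolved.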